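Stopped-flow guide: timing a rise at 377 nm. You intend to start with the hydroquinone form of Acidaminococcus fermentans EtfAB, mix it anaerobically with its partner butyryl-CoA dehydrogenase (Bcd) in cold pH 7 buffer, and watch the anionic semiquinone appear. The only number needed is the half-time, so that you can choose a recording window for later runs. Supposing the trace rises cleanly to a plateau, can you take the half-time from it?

Yes, time the rise as usual.

Trouble at this wavelength arises when you ask how much radical forms as one equivalent of NADH reduces EtfAB in the presence of Bcd. That trace stays nearly level although about one semiquinone per EtfAB accumulates, and the yield needs calibrated electron paramagnetic resonance.

Your reaction starts from the hydroquinone, and you want only a time. Absorbance at 377 nm can time that conversion even with Bcd present. If binding does weaken the radical's absorbance, a smaller amplitude still reaches its halfway point at the same moment.

1. Record several shots, each long enough to define the plateau, and average them.
2. Discard points within the instrument's dead time.
3. Fit A(t) = A∞ − ΔA × exp(−kt), leaving the plateau A∞, amplitude ΔA and rate constant k free.
4. Inspect the residuals, and add a second phase only if they require it.
5. For a single phase, calculate the half-time as 0.693/k.

Report that value and set the recording window to about ten half-times.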